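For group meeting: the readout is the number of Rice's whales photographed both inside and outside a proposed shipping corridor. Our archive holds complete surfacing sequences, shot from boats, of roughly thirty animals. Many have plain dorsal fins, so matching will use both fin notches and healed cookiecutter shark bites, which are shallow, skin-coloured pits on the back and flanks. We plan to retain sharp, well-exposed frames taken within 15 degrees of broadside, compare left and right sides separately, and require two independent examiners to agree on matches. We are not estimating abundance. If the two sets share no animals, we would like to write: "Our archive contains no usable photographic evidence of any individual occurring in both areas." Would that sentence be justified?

The sentence claims only an absence of evidence, so incomplete sampling of the population does not undermine it. Whales could use both areas without being photographed in both. Comparing sides separately avoids matching unrelated flank patterns, and two examiners guard against false matches. But the sentence covers the whole archive, while we would examine only the retained frames. I need to know whether the rejected ones could hold usable evidence.

For fin notches, the filter makes sense. They are features of an outline, best seen broadside. Many of our animals have plain fins, though, and their identity rests on shallow pits the same colour as the surrounding skin. Those show through shading and changes in reflection from wet skin, which depend on the positions of the sun, body surface and camera. A sharp, well-exposed broadside frame can therefore make a scarred flank look smooth.

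As the whale arches, rolls or moves past the boat, the same pits may stand out in a frame well beyond 15 degrees. We hold complete sequences, so such frames may already be in the archive. A plain-finned whale could be identifiable in both areas and still lose its match at the filtering stage. Both examiners would miss it, since both would see the same selection. I do not know whether this has happened, but one case would make the sentence false.

With roughly thirty animals, reviewing the sequences is manageable. I would not write the sentence on the planned selection. I will keep the broadside rule for fin outlines, but have both examiners match scars using the complete sequences, accepting any frame in which the pattern is readable, whatever its angle. If the two areas still share no animals, the sentence is justified.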